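Antibody staining is meant to show where a protein lives. In fly larvae, though, the protein Basigin shows up in the skin when antibody is added before the preservative, and vanishes when the order is reversed. The cause is unknown, but preservation may conceal the antibody's foothold.

A dye used to follow amyloid fibres can also miss its quarry. Fibres grown with a certain polymer are plentiful under the electron microscope yet barely glow, possibly because polymer covers the grooves where dye settles. In each case, detection needs a vacant docking place.

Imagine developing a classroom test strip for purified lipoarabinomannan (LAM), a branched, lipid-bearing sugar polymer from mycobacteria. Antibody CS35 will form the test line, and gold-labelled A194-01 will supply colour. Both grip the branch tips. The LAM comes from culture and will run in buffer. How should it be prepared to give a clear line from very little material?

The tips are the docking places, and many carry succinate, attached by ester bonds. Faint lines could therefore be wrongly blamed on the strip. Unlike preservative or polymer, succinate arrives with the sample and must be cut off.

Mild alkali does this, and makes the same antibodies' plate assay saturate at roughly 8- to 10-fold lower concentration, probably by uncovering tips. LAM also loses its fatty anchor, which hinders sticking to plastic but costs nothing overall when antibodies catch it. For strips, the benefit needs checking. Try 0.25 N sodium hydroxide for two hours at 37 °C, neutralise, desalt, and compare dilutions with mock-treated LAM of equal carbohydrate content.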